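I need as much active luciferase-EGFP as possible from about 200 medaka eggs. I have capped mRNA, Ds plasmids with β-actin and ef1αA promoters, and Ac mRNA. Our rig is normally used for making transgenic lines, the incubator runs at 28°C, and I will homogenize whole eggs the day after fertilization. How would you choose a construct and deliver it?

Reply: You have unlike candidates and a routine built for another purpose. If all are tried under that routine, any whose best conditions lie elsewhere will be sold short. Biochemists meet this when a modified polysaccharide binds a protein poorly in standard buffer, yet recovers partly with added calcium, which does nothing for the unmodified form.

Transgenic work calls for cytoplasmic injection, because little passes from yolk to embryo. Under that routine your three constructs would look about equal, and you might pick whichever was handiest. Your homogenate, though, contains protein made anywhere in the egg.

Choose the ef1αA plasmid and put it in the yolk. It gives about 3.5 times the activity there, a gain that neither β-actin nor mRNA shares, and whose mechanism is unproven. Mix 10 ng/µL plasmid with 100 ng/µL Ac mRNA, and deliver 2–4 nL at the one-cell stage. Expect roughly two thirds to survive, against four fifths normally, which still triples your return per injected egg. Fluorescence mainly in the yolk means success. Harvest at one day, starting with 40 fluorescent eggs per 50 µL of buffer.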